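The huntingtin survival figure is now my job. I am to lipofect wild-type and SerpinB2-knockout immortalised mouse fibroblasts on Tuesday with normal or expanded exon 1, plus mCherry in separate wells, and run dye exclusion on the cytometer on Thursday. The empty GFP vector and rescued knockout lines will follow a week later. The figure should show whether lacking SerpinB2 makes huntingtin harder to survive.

Each viability reading will come from several things together: the line's background death, injury from the lipid, the burden of receiving and expressing a plasmid, and anything specific to the expansion. Whatever my denominator shares with the test well disappears when I divide.

That matters here, because normal exon 1 lowers knockout viability about as far as expanded exon 1 does, while wild-type cells cope with both. Expanded over normal would make the two genotypes look alike.

Could I use mCherry instead? It spares the first week's lines, but it is toxic to the knockout carrying the empty vector, and rescued cells tolerate it. In the second week I would be dividing away the very protection I want to show.

So every run needs reagent-only wells for every line. I will keep the floaters, score all cells without a tag gate, and verify similar, sufficient transfection. Each bar will be the percentage alive with a construct divided by the percentage alive in that line's reagent-only wells, and both controls will get bars of their own.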